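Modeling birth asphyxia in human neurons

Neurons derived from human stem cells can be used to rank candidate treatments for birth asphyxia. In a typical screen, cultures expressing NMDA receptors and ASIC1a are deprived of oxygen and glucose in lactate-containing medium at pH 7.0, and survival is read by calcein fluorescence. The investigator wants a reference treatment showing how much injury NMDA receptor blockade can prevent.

The customary reference is DL-AP5, but its L-isomer, like glutamate, potentiates ASIC1a in mild acid and might obscure protection. Use 50 µM D-AP5, matching final pH within 0.02 units. Because even clean blockers can increase glutamate accumulation and ASIC-dependent death during deprivation, also assay the medium for glutamate and test vehicle and D-AP5 with and without ASIC1a knockout or 100 ng/mL psalmotoxin-1. Benefit confined to cultures lacking ASIC1a activity suggests a concealed NMDA receptor component. Supporting evidence is sparse, so compare the separate isomers in the human line being used.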